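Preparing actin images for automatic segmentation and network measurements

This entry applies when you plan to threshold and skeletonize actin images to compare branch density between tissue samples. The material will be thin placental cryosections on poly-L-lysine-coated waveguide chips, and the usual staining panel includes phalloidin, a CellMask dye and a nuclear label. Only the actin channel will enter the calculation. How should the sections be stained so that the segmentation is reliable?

Bright signal in the actin channel is not necessarily tissue actin when CellMask is also present. The two stains together can produce dense spots on the chip surface, by an unknown mechanism. A threshold can admit these as objects or join them to real structures, distorting the branch count. Phalloidin without the membrane dye does not give the spots.

Stain fresh sections in this order.

1. Wash three times for 10 minutes in PBS at 37 °C to remove cryoprotectant, adjusting the temperature if your sample requires it.
2. Incubate for 15 minutes in Phalloidin-Atto565, diluted 1:100 in PBS.
3. Wash twice for 5 minutes in PBS.
4. Incubate for 10 minutes in Sytox Green at 1:500, then repeat step 3.

Exchanging Atto565 and Atto647N, or CellMask Orange and Deep Red, does not solve the problem. Prebleaching cannot be relied on either.

Reserve co-stained sections for anatomical overviews, with single-stain controls and an inspection of the bare surface. Send only images prepared without the membrane dye to the segmentation.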